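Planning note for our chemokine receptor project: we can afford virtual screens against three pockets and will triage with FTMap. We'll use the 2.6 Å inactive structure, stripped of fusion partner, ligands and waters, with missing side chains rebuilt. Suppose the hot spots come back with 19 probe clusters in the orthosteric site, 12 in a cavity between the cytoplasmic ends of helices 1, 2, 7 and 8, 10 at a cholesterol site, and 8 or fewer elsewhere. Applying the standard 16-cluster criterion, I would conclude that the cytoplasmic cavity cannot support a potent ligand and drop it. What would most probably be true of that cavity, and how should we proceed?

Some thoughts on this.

What does a count of 12 actually measure? FTMap docks sixteen kinds of small probe over a rigid protein and keeps only a few of the best clusters for each. Sites therefore compete for a limited supply. A large, deep orthosteric pocket can collect clusters that would otherwise appear elsewhere. A lower count at a second site need not mean weak binding there.

What did preparation leave out? The structure offers one conformation at moderate resolution. Rebuilt side chains may intrude into a cavity, and a fusion partner may have shifted the cytoplasmic face. Waters that could bridge a ligand are gone. The membrane is absent too, so probes can settle on surfaces normally covered by lipid. And the threshold of 16 came mainly from soluble proteins. I wouldn't use it as a veto here.

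Could the cavity still be an artefact of stripping the model? Its location argues against that. The cytoplasmic ends of helices 1, 2, 7 and 8 help form a known intracellular antagonist site in chemokine receptors. Vercirnon binds there in CCR9, as does CCR2-RA-[R] in CCR2 and navarixin in CXCR2. These are nanomolar ligands. They stabilise the inactive state, so your structure is the appropriate one. Their polar or acidic groups engage backbone amides at the start of helix 8, an interaction that small neutral probes may undervalue.

Does the cholesterol site deserve the same allowance? I think less so. Its ligands must compete with lipid, and docking scores handle that environment poorly.

The cavity is most probably a real allosteric pocket that can support a potent antagonist. I am fairly confident, though conservation in your receptor isn't guaranteed. Keep it as one of the three screens, alongside the orthosteric site and ahead of the cholesterol site. Before docking, check its rebuilt side chains against a ligand-bound relative, and keep acidic compounds in the library.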